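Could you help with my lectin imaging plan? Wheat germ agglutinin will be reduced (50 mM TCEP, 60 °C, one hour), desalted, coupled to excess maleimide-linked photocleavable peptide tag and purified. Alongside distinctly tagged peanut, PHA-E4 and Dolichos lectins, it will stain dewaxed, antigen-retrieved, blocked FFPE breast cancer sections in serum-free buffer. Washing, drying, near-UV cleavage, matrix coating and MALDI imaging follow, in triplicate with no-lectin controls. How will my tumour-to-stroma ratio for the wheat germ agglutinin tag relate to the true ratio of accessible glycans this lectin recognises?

If I imagine getting reproducible images, blank no-lectin controls and a wrong ratio, I have to ask what those controls missed. They show that the tissue gives no signal at the tag's mass, but not that the conjugate binds sugar. That takes me back to the reduction.

Wheat germ agglutinin is built from small hevein-type domains, each held together by four disulfides, making sixteen per subunit. These domains have little hydrophobic core, and the disulfides maintain the fold that positions the aromatic residues for binding GlcNAc and sialic acid. The lectin is very robust while they are intact, but I would expect 50 mM TCEP at 60 °C for an hour to reduce most or all of them. Could it refold after desalting? Some might, given time and suitable redox conditions, but excess maleimide will permanently cap the freed cysteines. Preserving the measurement would require a substantial share of intact binding sites, which seems unlikely here.

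I would then be staining with an unfolded, heavily tagged protein. It could stick nonspecifically despite blocking, and with many tags per molecule, even slight sticking could give a convincing image. Sensible patterns from the other lectins would not validate this one.

So I expect your ratio to have no dependable relationship to the true glycan ratio. The signal will probably be weak or dominated by background, giving a value near one or one reflecting differences in tissue stickiness and ionisation. I would skip reduction and attach an NHS-ester version of the tag to lysines at modest stoichiometry, or introduce thiols with SATA if the maleimide tag must be used. Before trusting the ratio, I would confirm that chitotriose or chitin hydrolysate competes away the staining, and compare it with fluorescent native lectin on an adjacent section. I would also check that the other lectins survive their labelling.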